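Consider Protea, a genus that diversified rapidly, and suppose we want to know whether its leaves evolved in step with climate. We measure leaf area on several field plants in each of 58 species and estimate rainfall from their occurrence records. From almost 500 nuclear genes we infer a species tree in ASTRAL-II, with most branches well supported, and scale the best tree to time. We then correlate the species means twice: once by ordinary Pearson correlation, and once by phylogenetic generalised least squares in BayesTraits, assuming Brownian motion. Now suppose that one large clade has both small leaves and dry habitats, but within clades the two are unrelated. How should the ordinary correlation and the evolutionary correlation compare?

We begin with what each method counts as evidence. The ordinary correlation treats the 58 species as independent observations. On a plot of leaf area against rainfall, the dry, small-leaved clade forms one cloud at the lower left and the remaining species form another at the upper right. A line through the two clouds slopes upwards even though neither cloud has a slope of its own, and every species in the clade is counted as fresh support for it.

Under Brownian motion, phylogenetic generalised least squares in effect asks whether changes in leaf area accompany changes in rainfall across 57 independent contrasts. The difference between our clade and its relatives falls mainly in one of them. That contrast can carry some weight if the shift was large, but the many contrasts within clades show no association and dilute it.

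Since the genus radiated rapidly, we might wonder whether another way of building the tree would give a different answer. To do so, it would have to break up the large clade or substantially change which species share long stretches of history. With almost 500 genes and most branches well supported, alternative trees are likely to differ mainly at a few short internal branches. Rearranging these changes shared history very little, and so barely alters the covariances used in the analysis. It would leave the small-leaved species grouped together, and the ordinary correlation does not use the tree at all. We can reasonably work with our best tree.

We therefore expect the ordinary correlation to be positive, and quite possibly significant, while the evolutionary correlation is much weaker and probably indistinguishable from zero. The pattern across species would largely reflect one inherited difference between clades, giving little evidence that leaves repeatedly evolved in step with rainfall.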